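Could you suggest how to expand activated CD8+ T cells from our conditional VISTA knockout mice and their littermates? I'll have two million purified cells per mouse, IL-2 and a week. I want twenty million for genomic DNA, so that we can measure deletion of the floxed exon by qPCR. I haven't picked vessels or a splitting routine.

Whenever cells are grown up before a comparison, I ask whether the growth conditions could erase the difference being measured. With VISTA, they sometimes can. Activated mouse CD8+ cells keep it on their surface for at least 72 hours when crowded, but lose it within 24 hours below about 3 × 10⁶/mL. Your littermate controls could then stain like knockouts, and activation would get the blame.

You are counting copies of an exon, though, and a cell that loses the surface protein still carries the gene. Your answer will be the same either way. Use ordinary flasks, split to 0.5–1 × 10⁶/mL in fresh medium with IL-2, and harvest when you have enough.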